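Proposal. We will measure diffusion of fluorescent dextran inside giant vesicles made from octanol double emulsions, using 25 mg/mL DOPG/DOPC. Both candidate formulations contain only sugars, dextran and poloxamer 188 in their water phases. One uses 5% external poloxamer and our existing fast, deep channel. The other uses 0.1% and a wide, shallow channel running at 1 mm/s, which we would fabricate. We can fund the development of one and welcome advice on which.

Review. The first option keeps a conventional amount of stabiliser while dropping part of the conventional medium. Stabilisers act at interfaces, so an amount that suits the starting droplet needn't suit the moment when those interfaces merge, especially in new surroundings.

Here that moment is the departure of octanol from the bilayer, and the dropped component is glycerol. Under these conditions 5% poloxamer can rupture vesicles, which would spill your dextran and leave no interior to measure. Fast, unconfined flow may also leave survivors capped with oil. The evidence is divided, however. Certain groups routinely obtain intact vesicles at 5%, others almost never do, and the discrepancy remains unexplained.

I favour the second option, subject to a small trial on the existing chip before you spend anything. Label the membrane and count vesicles that have lost their oil but kept their dextran. An abundance would justify staying with that chip. Scattered oil in a fluorescent bath would indicate rupture, and you should then try 0.1% w/v outside and 0.02% inside. Design for a droplet diameter 1.2 times the channel height and 30 seconds at 1 mm/s, bearing in mind that these values come from one apparatus. For incomplete separation, allow for more lipid or DOPG, followed if necessary by one minute at 2,000 × g.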